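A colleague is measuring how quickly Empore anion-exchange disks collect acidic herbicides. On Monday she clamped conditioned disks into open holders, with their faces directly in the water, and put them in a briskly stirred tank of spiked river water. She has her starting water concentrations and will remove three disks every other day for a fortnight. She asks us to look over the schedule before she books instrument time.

Each point on an uptake curve comes from a disk that must be lifted out, dried and eluted intact. In fast-moving river water, bare disks can start deteriorating after about seven days, so her later ones may be difficult to process at all. She should restart with a 0.2 µm polyethersulfone membrane over each disk, keeping bare ones for screens of one to four days. Early retrievals still matter, because even covered disks can reach half of equilibrium in six days. The lifetime estimate rests on limited evidence, so she should check spare disks in her tank.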